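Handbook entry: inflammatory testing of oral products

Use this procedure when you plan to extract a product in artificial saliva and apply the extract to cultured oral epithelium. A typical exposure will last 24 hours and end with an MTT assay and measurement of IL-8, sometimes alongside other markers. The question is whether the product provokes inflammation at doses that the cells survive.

Most people would first pick the highest saliva percentage that leaves MTT normal. That misses a large background: in primary oral epithelial monolayers in EpiLife, 5–20% protein-free saliva spares viability yet raises IL-8 dose-dependently, up to around 15-fold.

1. **Prefer 3D EpiOral tissue.** Saliva causes no consistent IL-8 increase there. Start with ORL-200 and the protein-free recipe, because undiluted complete saliva raises 8-isoprostane, and both recipes lower IL-6 in full-thickness tissue.
2. **Measure every planned marker with saliva alone.** Each can respond differently. Give tissues 20–100% apically, beside buffer and air-exposed controls. Give monolayers 5, 10, 15 and 20%, beside plain medium.
3. **Confirm that a known IL-8 inducer works both with and without saliva.** Otherwise, a flat blank could conceal a suppressed response.
4. **Retest any workaround.** If you need monolayers and their blank responds, reducing saliva or extracting in medium is the first thing to try, though neither is an established solution.
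5. **Let the blanks decide the recipe, percentage and model jointly.** Hold that percentage at every dose so that only the product varies, and report both extract versus blank and blank versus control.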